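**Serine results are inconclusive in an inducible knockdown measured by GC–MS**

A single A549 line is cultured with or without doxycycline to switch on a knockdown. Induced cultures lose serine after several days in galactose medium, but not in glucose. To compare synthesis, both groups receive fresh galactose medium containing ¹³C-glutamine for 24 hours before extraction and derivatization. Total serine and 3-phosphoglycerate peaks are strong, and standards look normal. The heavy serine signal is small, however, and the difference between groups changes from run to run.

**Likely cause:** Too little tracer is reaching 3-phosphoglycerate. Check its corrected enrichment. If that is near background, retuning the instrument will not rescue the comparison. Replacing the medium also perturbs the cells, and fresh serum dilutes the tracer with unlabeled glutamine. Labeled galactose is an uncertain substitute because it enters glycolysis slowly.

**Fix:** Establish the phenotype in unlabeled galactose, then add concentrated [U-¹³C₆]glucose straight to the conditioned medium. Use the minimum dose that gives good precursor labeling. Quench three or more wells per group at each of 10 and 30 minutes. This is long enough to label the precursor, yet brief enough that the galactose-induced block can remain.

**Readout:** Choose fragments that retain all three metabolite carbons, and correct for natural isotopes, including those in the derivatizing groups. Calculate M+3 as a fraction of M+0 through M+3. With strong, matched precursor labeling, lower serine labeling indicates a downstream restriction. If precursors differ, divide the serine fraction by the 3-phosphoglycerate fraction as a rough adjustment. Prefer 30 minutes if medium serine dilutes the signal.

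**Caution:** This comparison is relative and not widely validated. It can miss defects that glucose quickly reverses, so also measure pools in unspiked wells.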